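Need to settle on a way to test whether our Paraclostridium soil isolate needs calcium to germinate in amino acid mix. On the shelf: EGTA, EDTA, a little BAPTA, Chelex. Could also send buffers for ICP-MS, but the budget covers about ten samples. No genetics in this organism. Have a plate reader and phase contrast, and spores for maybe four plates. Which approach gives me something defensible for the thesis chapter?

Test calcium addition and depletion separately. The related C. difficile uses millimolar calcium as a co-germinant but also appears to need a trace, and millimolar EGTA removes both. Your isolate may differ, so check.

In untreated 50 mM HEPES at pH 7.5, compare amino acids with and without 3 mM CaCl2. Separately, titrate EGTA from 2 µM to 2 mM. At the lowest blocking dose, add back equimolar CaCl2 or MgCl2. Match the pH after mixing, and include amino acids plus that calcium dose alone, calcium-only, buffer-only and spore-free controls.

Use one plate as a pilot and three for replicates, ideally from independent preps, confirming endpoints by phase contrast. Rescue by calcium but not magnesium supports a trace requirement if that calcium dose doesn't itself stimulate. If inhibition is partial, try BAPTA, which captures calcium released by spores faster. Skip EDTA, which also binds magnesium.

If EGTA does nothing, repeat with Chelex-treated solutions. Send treated and untreated solutions for ICP-MS. Germination without supplementation shows only that added calcium is unnecessary, because reagents carry traces and spores release their own.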